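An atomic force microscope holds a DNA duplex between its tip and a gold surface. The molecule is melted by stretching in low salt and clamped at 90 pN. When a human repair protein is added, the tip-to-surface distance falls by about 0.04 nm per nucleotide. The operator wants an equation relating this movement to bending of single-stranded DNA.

Begin with force balance. Let x(F) be the extension per nucleotide of bare single-stranded DNA, measured in this buffer. Initially, one strand bears 90 pN while its peeled complement dangles, giving x(90). If protein couples them completely, each bears 45 pN, giving x(45). Therefore, with no bending at all,

Δx = x(90) − x(45) ≈ 0.61 − 0.56 = 0.05 nm/nt.

Partial coupling could thus supply the whole observed 0.04, although arithmetic cannot prove it. Repeat on a tether lacking the complement, at equal force, salt and protein occupancy, and model bending only from the shortening that survives.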